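A procedure that alters its own reference can create an effect out of nothing. The drug CHIR99021, for example, blocks the enzyme GSK3β but can also reduce its abundance, for reasons still unclear. Phosphorylated enzyme expressed as a share of the total may then rise although its amount is unchanged. Any relative measure is vulnerable in this way until its components are examined separately.

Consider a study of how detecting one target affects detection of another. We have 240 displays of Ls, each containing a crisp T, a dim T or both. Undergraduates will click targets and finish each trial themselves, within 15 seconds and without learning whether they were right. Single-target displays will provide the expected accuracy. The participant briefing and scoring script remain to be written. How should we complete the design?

The expected accuracy comes from the very people being briefed, so our words could alter it much as the drug alters total enzyme. The tempting briefing simply describes the displays: "one or two targets". Searchers respond by refusing to stop before a first find, while still treating a second as optional. More lone dim Ts are detected, but about as many pairs are completed. Because we subtract performance from expectation, the deficit swells, and we would overstate the harm done by the first find.

A blot can be rescued with an independent loading control, but this baseline must be protected before data collection. To avoid inflating it, never promise a target. Write, "There may be zero, one or two Ts. Click any you see, then press Done." Accept trials without clicks and add a few empty displays. Score each participant as P(crisp alone) × P(dim alone) − P(both), and publish those components alongside the wording.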